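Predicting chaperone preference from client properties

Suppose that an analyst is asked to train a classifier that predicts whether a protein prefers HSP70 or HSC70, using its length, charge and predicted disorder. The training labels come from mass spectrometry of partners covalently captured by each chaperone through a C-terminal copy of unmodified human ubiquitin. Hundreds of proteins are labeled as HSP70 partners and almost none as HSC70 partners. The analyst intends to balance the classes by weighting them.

Weighting cannot repair these labels, because they probably record a failed trap. Fused wild-type ubiquitin can wipe out HSC70's signal while sparing HSP70's, so the classifier would learn to call shared partners HSP70-specific. Degradation through lysine 48 chains is the suspected cause, although it has not been measured directly.

Postpone training and have both fusions remade with ubiquitin's lysine 48 replaced by arginine (K48R). Repeat the isolations against matched controls lacking the terminal two glycines. Assign new labels only once known partners, such as HOP and HIP, are recovered.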